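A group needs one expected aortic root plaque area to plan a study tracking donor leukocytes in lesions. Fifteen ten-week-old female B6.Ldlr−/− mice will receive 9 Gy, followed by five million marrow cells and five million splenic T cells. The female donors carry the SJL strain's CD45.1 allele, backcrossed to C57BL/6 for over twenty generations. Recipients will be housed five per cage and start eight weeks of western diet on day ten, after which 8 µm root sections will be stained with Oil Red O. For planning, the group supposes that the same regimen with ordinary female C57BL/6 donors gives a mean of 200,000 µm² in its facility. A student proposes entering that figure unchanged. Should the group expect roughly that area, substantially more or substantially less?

The planning figure comes from the same regimen in the same facility, so irradiation, diet, timing and staining are already built into it. Any large departure would have to come from the donors.

The most serious possibility is graft-versus-host disease, since five million mature T cells are entering lethally irradiated hosts. Sick mice could eat less western diet and develop smaller lesions, while milder inflammation could enlarge them. However, SJL ancestry does not make these donors SJL in tissue type. After more than twenty backcrosses they should share the recipients' MHC and almost all unlinked minor antigens, and using females on both sides excludes responses to male antigens. The CD45 difference itself is only weakly immunogenic and is not expected to drive overt disease. Rejection in the other direction is also unlikely after 9 Gy and a generous marrow dose.

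The transferred T cells will expand in the depleted hosts, and the diet starts on day ten, before reconstitution is complete. Both could affect plaque growth, but both also apply with ordinary C57BL/6 donors. Adjusting for them would count their effects twice.

That leaves the SJL DNA flanking the CD45 gene, which persists through backcrossing, together with any variants fixed in the donor colony. These can alter immune responses or repopulating ability, so some effect on lesions remains a risk. Yet a small repopulation disadvantage matters most when two marrows compete, and here a single graft faces only irradiated host cells. Lesions at eight weeks consist largely of macrophage foam cells driven by high plasma cholesterol, which depends mainly on the diet and the recipients' lack of hepatic LDL receptors. Neither changes with the donor, and nothing stated supports a large correction in either direction.

The group should expect roughly the same area and enter 200,000 µm² unchanged. Confidence is reasonably high for planning purposes, although this does not establish that the two donor strains are exactly equivalent.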